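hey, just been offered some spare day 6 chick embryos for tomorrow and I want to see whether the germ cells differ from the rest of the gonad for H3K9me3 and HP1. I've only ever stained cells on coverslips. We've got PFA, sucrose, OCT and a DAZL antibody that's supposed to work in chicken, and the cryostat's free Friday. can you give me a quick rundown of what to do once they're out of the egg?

I'd fix the gonads still attached to the mesonephroi, sink them in sucrose overnight and freeze them in time for Friday. The staining is much like coverslips, with longer incubations.

- Decapitate the embryos, open the belly in cold PBS and remove the gut and liver. The gonads are thin, pale ridges on the inner ventral faces of the mesonephroi. Keep that piece of trunk, and freeze a scrap for PCR sexing, since you can't reliably sex them by eye yet.
- Fix in 4% PFA for about an hour on ice, then wash three times in PBS.
- Move through 15% sucrose until they sink, then 30% overnight at 4°C. Blot, sit them in OCT for 30 minutes, orient for transverse sections and freeze on dry ice. Store at -80°C.
- Cut 10 µm sections at about -20°C onto charged slides and dry for an hour. Track left and right, as the left gonad usually has more germ cells.
- Wash off the OCT, post-fix half the slides in 4% PFA for 30 minutes at 37°C and rinse. Without this, mouse germ cells can look falsely negative for H3K9me3 and HP1 beside normal neighbours. Chick may differ, so compare both sets.
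- Permeabilise in 0.5% Triton for 15 minutes and block for an hour in 5% serum with 0.1% Triton.
- Incubate overnight at 4°C in a humid box with DAZL plus either H3K9me3 or HP1, from different hosts, starting around 1:200. Check that your HP1 antibody recognises the chicken isoform you want.
- Wash, add secondaries at 1:500 with DAPI for an hour, wash again and mount.

Include a no-primary slide, because the nucleated red cells autofluoresce. If staining is weak in all cells, try pH 6 citrate at 95°C for 10 minutes. If the antibody hosts clash, use a mouse SSEA-1 antibody, though it may miss some germ cells.

Compare DAZL-positive cells with their neighbours in confocal stacks from several embryos. Germ cell nuclei are larger and can look dimmer for that reason alone, so check total H3 and confirm in nuclear spreads from fresh gonads before believing any loss. Be more cautious with HP1, which post-fixing may only partly preserve and spreading can wash out.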